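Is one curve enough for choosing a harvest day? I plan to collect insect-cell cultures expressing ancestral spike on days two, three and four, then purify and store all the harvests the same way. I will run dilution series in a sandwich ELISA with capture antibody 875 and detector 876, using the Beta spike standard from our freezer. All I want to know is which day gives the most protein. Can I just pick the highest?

Yes, one curve is enough for that choice.

A shared standard causes trouble when you compare different variants, or need the true concentration of a variant that responds differently from the standard. With 875 and 876, ancestral spike comes out at about a quarter of its real concentration on a Beta curve, even though both antibodies individually bind both proteins well. Someone comparing ancestral and Beta yields would therefore need an independently quantified standard for each, prepared like the samples.

Your harvests, however, all contain the same variant, handled and stored alike, and you only want their order. The same response factor multiplies every result, so the largest stays the largest. An ancestral standard would change the numbers on your axis and leave the winning day where it was.

Run the harvests together with your Beta standard, and use dilutions that fall within the curve's working range. Multiply each reading by its dilution factor and pool volume, divide by the culture volume, and choose the day with the highest relative yield.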